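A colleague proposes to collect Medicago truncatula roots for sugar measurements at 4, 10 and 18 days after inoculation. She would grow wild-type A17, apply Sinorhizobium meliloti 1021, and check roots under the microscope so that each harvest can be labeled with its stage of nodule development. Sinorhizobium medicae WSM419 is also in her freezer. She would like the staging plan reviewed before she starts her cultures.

The plan is sound. Strain choice does distort staging in the partial-function signaling mutant nsp2-3, which begins nodulating late with 1021 but has no visible early lag with WSM419. That is why locating a weak mutation's defect calls for two strains. Her plants, however, are all wild-type A17, which reaches the same stages with either bacterium on her three harvest days. Adding WSM419 would double the plants without changing her labels. She should culture 1021 alone and harvest as proposed.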